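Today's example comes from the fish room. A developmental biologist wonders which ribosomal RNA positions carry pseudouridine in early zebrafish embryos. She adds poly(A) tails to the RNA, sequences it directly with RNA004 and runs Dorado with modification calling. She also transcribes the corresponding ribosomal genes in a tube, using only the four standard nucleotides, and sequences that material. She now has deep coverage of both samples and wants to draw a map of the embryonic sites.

Most people would begin by hunting for uridines misread as cytosine, and trust Dorado only where the two agree. That error was the signal in RNA002. In RNA004 it has largely gone, so she could erase positions that are modified in every ribosome simply because they were basecalled correctly. And if she added the C reads to her modified total, she might be measuring differences among ribosomal gene copies, or bad alignments.

What she should compare is Dorado's call in the embryo with its call on unmodified RNA. She starts by setting aside genomic variants. At each remaining uridine she needs at least 20 valid reads, those that match the reference and were classed as either modified or canonical. She then looks up the 9-mer centred there, since nine bases contribute to the pore model, and obtains its false-positive rate from the tube-made RNA with the model and thresholds unchanged. Lacking that, she would have only a provisional map.

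Her score is modified over valid, minus that rate. Suppose the embryo gives 80% and the control 5%. The score is 75%, however rare the Cs are. She keeps scores from 20% upwards and sorts them.

Next she marks the doubtful ones: poorly covered sites, low-complexity stretches, and anything within five bases of another suspected modification, which is common in ribosomal RNA. Sites rich in mismatch but nearly silent in Dorado get their own experiment. High confidence takes outside support, say chemical mapping of equivalent embryos. A second clutch merely tests repeatability, while absence from a chemical map settles nothing.

She also multiplies the binomial chance of background passing her cutoff by the number of uridines examined, knowing that this misses systematic errors.

Will this hold in your system? The record across labs is uneven, and partial occupancy is poorly tested. Check with matched modified and unmodified oligonucleotides, recalibrate for each new model, and leave RNA002 data to other methods.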